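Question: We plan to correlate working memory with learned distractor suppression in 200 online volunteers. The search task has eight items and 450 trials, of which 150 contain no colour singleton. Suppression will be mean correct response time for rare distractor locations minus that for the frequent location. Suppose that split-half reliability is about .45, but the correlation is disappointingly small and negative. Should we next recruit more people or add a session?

Best answer: First consider that your volunteers differ in how much opportunity they have to score. Whenever opportunity feeds a measure, those with more of it look more capable. Protein-cutting proteasomes, for example, yield a higher share of spliced products from short peptides than from long ones. That is probably because end fragments feed splicing and short peptides are proportionally richer in ends, although the enzyme is the same.

Your equivalent of ends is attentional capture. If people with good memory are less distracted, they have less to suppress, which could hide a positive relationship with learning or create a negative one. Recruiting more would only estimate that mixture more precisely.

So start with the 150 singleton-free trials. Subtract their mean from the rare-location mean to obtain capture, dividing the rare-location trials between the two scores so that they share no noise. Report raw and capture-adjusted correlations with intervals.

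Then recalculate that .45, and the correlations, after excluding bivariate outliers on the odd-versus-even plot. Reliability in this task can drop to around .15, and extra sessions are an unproven cure. If yours approaches zero, report a null as uninformative.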